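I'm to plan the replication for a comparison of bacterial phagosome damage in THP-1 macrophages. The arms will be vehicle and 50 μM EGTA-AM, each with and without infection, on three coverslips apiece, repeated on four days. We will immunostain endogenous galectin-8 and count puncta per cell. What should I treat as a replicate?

Replication won't help if the treatment disables the cell's means of showing damage, because every repeat would share the error. In fly wings, excess growth signalling lowers two readouts of the regulator Yorkie without detectably inhibiting it, possibly through a cell death response.

For that trouble to arise here, the chelator must block galectin-8 recruitment. Fast-acting BAPTA-AM does, apparently by intercepting local Ca²⁺ signals, and with it I'd need galectin-3 to avoid inferring false protection. But ours is the slower EGTA-AM, which leaves recruitment intact at this dose in these cells.

I'll keep galectin-8. I'll average the coverslips, subtract uninfected from infected counts within each arm, and analyse the four days as paired replicates.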